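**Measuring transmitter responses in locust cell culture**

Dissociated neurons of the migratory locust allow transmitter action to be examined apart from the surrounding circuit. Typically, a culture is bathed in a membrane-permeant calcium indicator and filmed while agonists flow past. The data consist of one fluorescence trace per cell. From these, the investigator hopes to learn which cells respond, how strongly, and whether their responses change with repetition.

All these questions require the indicator to remain in the cytosol. Cultured locust neurons rapidly transfer several common acetoxymethyl (AM) ester dyes into internal compartments and out of the cell. A recipe from another insect may therefore produce small or dwindling signals that resemble desensitization or poor health. Flattening the baseline afterward cannot recover them.

Begin instead with Cal-520 AM. Wash the culture for 10 minutes in L15 buffered to pH 7.3 with 10 mM HEPES, then load in this medium at 8 µM for 90 minutes at 30 °C. Follow pilot dishes for an entire session, looking for an even, lasting glow. Speckling suggests trapped dye, and dimming outside the illuminated area suggests its escape.

The key test uses the ionophore calcimycin, which admits calcium independently of receptors. Apply 5 µM early and late in separate dishes. A poor response casts doubt on the dye, and a decline with time calls for shorter sessions or different loading. Intracellular injection remains the fallback.

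Once the dye passes, record under continuous perfusion with weak 475 nm excitation, taking a 500 ms exposure every 2 seconds with 4 × 4 binning. Allow 10 minutes to observe spontaneous activity. Stimulate with 10 µM carbachol, which resists the cells' surface acetylcholinesterase, for 1 minute, and rinse for 9 minutes. Confirm that identical pulses give similar, reversible responses, and close with calcimycin.

From background-subtracted frames, obtain ΔF/F = (F − F₀)/F₀, where F₀ is pretreatment fluorescence. The normalized response is 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Values beyond roughly 110% can signal damage, although they should not be discarded automatically in potentiation experiments.

Evidence against other dyes is qualitative, so keep any that pass these checks. Support for Cal-520 comes from larval antennal lobe neurons cultured for a week or more, and other preparations or species need their own validation.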